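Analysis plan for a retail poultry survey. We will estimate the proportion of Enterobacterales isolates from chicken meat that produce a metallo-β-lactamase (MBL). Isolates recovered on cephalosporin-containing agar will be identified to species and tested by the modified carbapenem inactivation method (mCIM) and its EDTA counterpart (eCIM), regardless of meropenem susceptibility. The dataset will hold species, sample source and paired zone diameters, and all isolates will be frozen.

Rationale. Two positive tests will not suffice to count an MBL. Meropenem-susceptible *Citrobacter sedlakii* with extra SED-1 gene copies can give both with no known carbapenemase. There, the dense inoculum allows weak serine activity to consume the disk's drug, while the EDTA response lacks an established explanation. The reach of this effect in other organisms is uncertain, so we will check for it.

Step 1. Double positives without an identified MBL gene will be coded "class unconfirmed" and handled as possible carbapenemase producers.

Step 2. We will obtain carbapenemase PCR and MICs for carbapenems and ceftazidime-avibactam. Double positives with NDM, VIM or IMP will count as MBL producers. Susceptibility and negative PCR will never justify a negative classification, since both occur with MBLs such as IMP-27.

Step 3. In parallel, our principal check will repeat the mCIM with imipenem and imipenem-relebactam disks in separate tubes, each holding a 1 µL loopful in 2 mL broth for four hours at 35°C. In the absence of an established cutoff, every run will include KPC, NDM and carbapenemase-negative controls. Even partial recovery, from no zone to around 15 mm, will support a serine enzyme. It will not exclude a serine carbapenemase.

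Step 4. Isolates with absent or ambiguous recovery, and any others left unresolved, will be sequenced for both carbapenemase classes. Because follow-up test performance on low-MIC MBL producers is not established, we will also sequence a sample of those showing recovery.

Step 5. As supporting work, we will repeat the mCIM at twofold inoculum dilutions to at least 1:8 and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Larger zones and lower MICs with fewer cells will show inoculum dependence, without ruling out a carbapenemase.

Reporting. An isolate will be recoded as non-MBL only on inhibitor or sequence evidence. We will tabulate pending isolates separately and base the primary estimate on confirmed MBLs, including sequence-confirmed producers with low MICs or negative PCR.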